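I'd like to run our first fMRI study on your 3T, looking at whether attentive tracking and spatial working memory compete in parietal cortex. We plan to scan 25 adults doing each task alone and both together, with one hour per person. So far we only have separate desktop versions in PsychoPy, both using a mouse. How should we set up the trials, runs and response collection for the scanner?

I'd combine the tasks into one script with identical displays and timing, and replace the mouse with yes/no responses on an MR-compatible button box. Start and end both tasks together, because nesting tracking inside the memory delay can push the cost onto memory and make tracking look unaffected.

1. Use four cued conditions: tracking, memory, both and passive viewing. Each trial has 2 seconds showing memory locations and target markers together, 8 of motion and 2 showing both probes together. Only then ask one question ("Was this a target?" or "Same location?"), chosen randomly on dual trials, allowing 2 seconds to answer. Require a dummy press on passive trials.

2. Jitter the gaps between 2 and 8 seconds, averaging 4. Six runs of 20 trials, with conditions intermixed, give 30 trials per condition in about 42 minutes, including opening and closing fixation. That leaves time for setup, a T1 and field maps.

3. Start with whole-brain multiband EPI, 2.5 mm voxels and a TR near 1.2 seconds. Model motion separately from encoding and probes.

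4. Start each run on the scanner trigger, use non-slip timing in PsychoPy, and log every pulse and press. Check that trigger and button codes differ.

5. Train people beforehand to about 75% on each task, and monitor fixation, because eye movements drive parietal cortex too.

Pilot two people first, rechecking speeds and visual angles on the scanner display. Dual-task activity below the sum of the single tasks can reflect BOLD saturation, so you'll want a behavioural cost as well before claiming competition. The scan gives only 15 dual responses per task, so measure both costs in a longer desktop session too. They may partly reflect competition during encoding.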